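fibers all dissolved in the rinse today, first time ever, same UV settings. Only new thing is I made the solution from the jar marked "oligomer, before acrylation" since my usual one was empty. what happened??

It's almost certainly the jar. "Before acrylation" means the oligomer hasn't yet been given the acrylate end groups that link up under UV. It can spin into perfectly normal-looking fibers, but the chains never join into a network, so they dissolve in the rinse. More UV or photoinitiator won't fix that, and any unrinsed mats from this solution won't be rescued by a post-cure.

To confirm, ask whoever made it or check their notebook, then run a proton NMR if there's any doubt. Acrylates give three distinctive vinyl signals between about 5.8 and 6.5 ppm, which should be missing here. For a quick bench test, dry a drop of today's solution, cure it between coverslips, and soak it in your rinse solvent. Do the same with any leftover old solution, or scrapings from the empty jar plus initiator. The old material should swell but hold together, while the new one dissolves. Only if both dissolve would I check the photoinitiator and the lamp's actual output.

For the next run, you need acrylated material, so either borrow some or put this precursor through your group's usual end-capping step. Check which end groups it has first. Hydroxyl ends are typically capped with acryloyl chloride and triethylamine in cold, dry dichloromethane (in the hood, as acryloyl chloride is very toxic by inhalation), whereas thiol or amine ends are usually capped with excess diacrylate. Purify it, dry it with little heat and away from light so it doesn't gel, and confirm the vinyl signals before spinning. Simply stirring diacrylate into today's solution is a poor substitute, since any network you get will differ from your earlier samples.

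Use a fresh syringe and tubing, and run the drop test on the new batch before committing to a full spin. If you still have today's rinse and material is scarce, keep it, because your oligomer is in there and may be recoverable.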